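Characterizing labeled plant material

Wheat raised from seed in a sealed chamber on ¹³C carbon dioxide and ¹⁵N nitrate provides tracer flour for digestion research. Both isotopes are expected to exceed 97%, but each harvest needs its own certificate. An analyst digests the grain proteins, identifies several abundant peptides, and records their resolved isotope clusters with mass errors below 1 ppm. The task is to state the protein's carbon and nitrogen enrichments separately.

A shortage of either label produces almost the same envelope. The distinction lies mainly in a 6.3 mDa difference between the isotope shifts, so calculated masses must be as accurate as measured ones. Merely entering high abundances into MATLAB's isotopicdist can introduce peptide errors exceeding roughly 5 ppm, making software the dominant source of disagreement. A direct centroid calculator, such as emass, should be used instead.

Because that error is sparsely characterized, the analyst verifies the chosen program. Complete labeling adds 1.0033548 Da per carbon and 0.9970349 Da per nitrogen to the unlabeled monoisotopic mass, and a simulation at 100% must agree well within 1 ppm.

Large, intense peptides are then fitted over a grid of enrichment pairs, narrowed to intervals of 0.1 percentage point. With both base peaks scaled to 100, peaks are matched within 1 ppm, and unmatched predictions are compared with zero. The best pair minimizes RMSE = √mean[(simulated − observed)²] and should occupy a compact interior well below about 10. An envelope too broad for any simulation suggests mixed enrichment, in which case the certificate should state a range.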